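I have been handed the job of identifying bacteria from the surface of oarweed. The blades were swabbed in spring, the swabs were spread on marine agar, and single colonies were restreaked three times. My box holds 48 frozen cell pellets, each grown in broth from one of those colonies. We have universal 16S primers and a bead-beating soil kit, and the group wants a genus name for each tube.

Kelp, swabs and universal primers make me stop and think about chloroplasts. They cause trouble when DNA is extracted directly from a swab or from ground tissue, because damaged algal cells contribute their own 16S genes. In that case I would shake the tissue in buffer with a detergent–enzyme mix, spin out the debris gently, and pellet the bacteria for a bead-free extraction.

These pellets, though, grew from colonies restreaked three times. Chloroplasts do not multiply on agar, and any kelp DNA or alginate on the original swab was left behind long ago. There is no host material to separate, so the soil kit is fine, and its beads will help open any tough-walled isolates.

I will extract according to the kit instructions, include a blank, and amplify nearly full-length 16S alongside a no-template control. After checking for single bands, I will send the products for Sanger sequencing in both directions and compare the assembled sequences with type strains. Any culture that looks mixed will be streaked again.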